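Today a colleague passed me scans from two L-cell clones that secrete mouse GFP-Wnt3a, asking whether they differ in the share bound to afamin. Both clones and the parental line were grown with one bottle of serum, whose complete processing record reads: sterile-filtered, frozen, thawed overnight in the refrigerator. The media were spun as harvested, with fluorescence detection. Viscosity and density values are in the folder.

The usual approach is to take the area near 7 S as the afamin-bound share, and its flaw is that this share also depends on how the serum was treated. After inactivation at 56 °C, less complex forms and large assemblies dominate, whatever the clone. This bottle, though, was only filtered, frozen and thawed cold. That problem is absent, so I will use the ordinary analysis without requesting supplemented cultures.

I will fit c(s) for each clone and convert to s20,w using the supplied viscosity and density. The parental medium will identify the albumin-associated background around 4.2 S. Then I will integrate the complex around 7.0 S and the assemblies from the 9.6 S peak upward, dividing each by the total area.

If about half the signal lies in assemblies, I will not be alarmed, because that is normal with functional afamin and they appear to retain activity. I will send my colleague the fractions for both clones and trust a difference only if it holds across independent harvests.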